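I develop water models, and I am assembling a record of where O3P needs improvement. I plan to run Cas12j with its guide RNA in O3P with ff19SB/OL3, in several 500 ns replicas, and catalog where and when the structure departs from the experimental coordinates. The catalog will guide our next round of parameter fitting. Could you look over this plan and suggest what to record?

Extra protein motion in O3P can be structural damage. With ff19SB/OL3, this water disorganizes some proteins in folded RNA complexes within hundreds of nanoseconds, and it broadens their spread in principal component space. That misleads people who read the trajectory as native dynamics, and they should use fixed-charge water. Your subject, however, is the water model itself. Any unraveling is the result you are measuring, and replacing O3P would remove it.

Record native protein, interface and RNA tertiary contacts over time, noting when each is lost and whether it returns. Give long loops and termini particular attention, because damage begins there, and save snapshots of the affected regions.

For comparison, run matched replicas with ff19SB/OL3 in OPC, which keeps your solute force fields the same, and with ff14SB/OL3 in SPC/E. Cas12j retains its overall fold in OPC over your planned duration. Report your equilibration, time step and treatment of any metals, since the protocol could cause or amplify the damage.

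Go ahead in O3P as you proposed.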